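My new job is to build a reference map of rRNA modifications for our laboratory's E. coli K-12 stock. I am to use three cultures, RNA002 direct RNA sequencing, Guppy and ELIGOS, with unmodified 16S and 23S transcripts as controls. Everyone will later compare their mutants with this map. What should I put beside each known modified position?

I need separate columns for whether a position is modified and whether we can detect it. ELIGOS with this chemistry picks up m6A2030 in at least one wild type while passing over m6A1618, m4Cm1402 and all three m5Cs. If I wrote "unmodified" for every blank, I could build errors into everyone's reference. Nor can I just copy that list, since detection differs across labs and must be measured on our stock.

I will analyse each culture separately against the transcripts at several downsampled depths, starting from 20 reads. For each site, I will record the depths at which all three give a call, after looking 10 nucleotides either way for offsets and spillover.

For m5C I will add CHEUI, requiring a stoichiometry difference of at least 0.1, adjusted P of at most 0.05, and probability of at least 0.9999 in native RNA and below 0.999 in the control. That recovers C967 and C1962, whereas C1407 needs looser thresholds. It will not identify the chemistry.

I will enter unresolved positions as undetermined and release the reads so that users can match their own depth.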